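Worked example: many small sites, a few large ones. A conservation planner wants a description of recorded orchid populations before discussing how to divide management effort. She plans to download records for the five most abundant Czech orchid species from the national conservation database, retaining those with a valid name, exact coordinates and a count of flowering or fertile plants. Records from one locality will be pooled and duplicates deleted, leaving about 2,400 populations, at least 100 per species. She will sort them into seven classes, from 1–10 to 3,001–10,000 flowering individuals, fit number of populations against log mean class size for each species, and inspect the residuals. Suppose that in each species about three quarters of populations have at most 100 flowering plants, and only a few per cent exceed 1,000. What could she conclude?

Let's start with what size distributions were built for: censuses in which individuals are visible and populations are counted comparably. Orchids only partly fit, because many plants stay vegetative or dormant and flowering varies between years. Could that overturn our picture? Counts would need to be about tenfold too low to move the small sites above 1,000. Severalfold changes are plausible and would shift some sites between classes, but our description concerns recorded flowering plants anyway.

We also rely on records representing sites fairly. Recorders probably miss small colonies more often than spectacular ones, which would strengthen the pattern. Pooling localities and deleting duplicates deals with the main source of spurious small populations.

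So she can conclude that, in all five species, most recorded populations are small and very few are large. About 1,800 of the 2,400 have at most 100 flowering plants. We expect broadly negative slopes, with the residuals showing how well a straight line describes the classes.

For management, we note that one site with 3,000 plants equals a hundred sites with 30. The few large sites therefore hold a disproportionate share of flowering plants, while the small ones account for most localities. How she divides effort depends on how she values each, and on threats and costs.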